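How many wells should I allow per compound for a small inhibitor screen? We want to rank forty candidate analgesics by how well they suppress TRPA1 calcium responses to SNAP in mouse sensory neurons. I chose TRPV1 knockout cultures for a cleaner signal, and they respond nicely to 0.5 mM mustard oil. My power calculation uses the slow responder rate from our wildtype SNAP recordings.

Best answer: First establish that there is a signal to inhibit. Without the TRPV1 gene, slow SNAP responders can fall to background, around one cell in a hundred, despite convincing mustard oil responses. More wells would not help. The evidence is narrow and labs differ (lidocaine and hemin show no such collapse), so measure counts and amplitudes yourself. Compare untreated knockouts, knockouts sensitized through PKA and PLC, and wildtype neurons acutely blocked with 1 µM BCTC. Blockade should preserve most TRPA1 responses, making it the likelier screening condition. Calculate wells from that pilot.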